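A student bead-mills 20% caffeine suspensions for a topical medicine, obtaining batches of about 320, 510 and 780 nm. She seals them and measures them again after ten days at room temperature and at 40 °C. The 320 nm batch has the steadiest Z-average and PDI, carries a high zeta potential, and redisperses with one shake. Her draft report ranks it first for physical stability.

**1. What could this quick ranking get wrong?**
It could reward a batch that has already recrystallised. Light scattering describes the dominant nanoparticles in a diluted aliquot and can miss occasional large needles. Charge and redispersion concern clumping and caking. For now, she can report only that mean size changed little and crystal growth was not assessed.

**2. Why might the 320 nm batch be at greatest risk?**
Solubility increases as particle radius decreases. With a drug as soluble as caffeine, material moves readily from fine particles to growing crystals, and heat hastens the process. Size only flags this risk and cannot itself fail a batch.

**3. What should she do before ranking?**
She should examine redispersed, undiluted samples under a light microscope at 200× and 500×, using a fixed number of fields on wet slides. Any needle longer than 2 µm means rejection. She also needs independent preparations, examined fresh and after both storage conditions, to distinguish initial failures from storage failures. Only needle-free batches may be ranked, and her choice needs confirming in the final vehicle.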